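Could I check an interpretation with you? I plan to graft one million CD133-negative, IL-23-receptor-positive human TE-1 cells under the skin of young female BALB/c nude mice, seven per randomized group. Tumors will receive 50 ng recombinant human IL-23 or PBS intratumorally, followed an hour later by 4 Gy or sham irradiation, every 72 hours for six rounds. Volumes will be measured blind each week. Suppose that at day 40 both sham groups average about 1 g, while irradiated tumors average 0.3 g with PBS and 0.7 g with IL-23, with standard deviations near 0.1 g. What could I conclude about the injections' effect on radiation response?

You could conclude that the IL-23 injections made these tumors substantially less responsive to fractionated radiation. Irradiation would have cut final weight by about 70% with PBS, but by only about 30% with IL-23.

My first thought is whether IL-23 simply makes tumors grow faster, which would also leave them larger after irradiation. But then the IL-23 sham tumors should outweigh the PBS sham tumors, and both come out at 1 g. Could repeated needling or the injected fluid alter oxygenation and so blunt the response? The PBS tumors get the same injections on the same schedule, so that wouldn't explain the gap.

As for noise, seven mice with a standard deviation of 0.1 g give a standard error of roughly 0.04 g per group, which is small beside a 0.4 g difference. I'd test the IL-23 by radiation interaction in a two-way ANOVA and show the blinded growth curves alongside it. With those numbers, you could say that intratumoral IL-23 partially protects these TE-1 xenografts from radiation.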